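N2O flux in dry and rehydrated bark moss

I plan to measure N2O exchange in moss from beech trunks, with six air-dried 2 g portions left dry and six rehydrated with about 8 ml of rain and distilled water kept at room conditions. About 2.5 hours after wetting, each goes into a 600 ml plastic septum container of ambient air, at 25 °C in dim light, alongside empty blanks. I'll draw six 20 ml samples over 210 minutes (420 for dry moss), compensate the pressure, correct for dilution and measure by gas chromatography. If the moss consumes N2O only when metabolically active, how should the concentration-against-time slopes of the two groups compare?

Let's follow the moss from the moment we wet it. Respiration restarts within minutes, membranes leak briefly and reseal, and photosynthesis largely recovers over the next hour or so. Its microbial residents wake too. Bark mosses live by such cycles, so at 2.5 hours we should have an active community. Once sealed in, it stays moist and has about 125 ml of oxygen, of which it will use perhaps a few millilitres. It should therefore remain active throughout, while the dry moss, with only a trace of water vapour available, stays dormant.

Could an N2O molecule disappear without any help from those cells? It could dissolve, but at 25 °C our 8 ml of water holds only as much as about 5 ml of air. Even completely gas-free water would remove under 1% of the container's N2O. Ours has already stood in room air and spent 2.5 hours spread over leaves, so it starts essentially equilibrated. The molecule could also leak out, but with ambient air on both sides, leakage would flatten a real decline rather than create one.

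We also remove molecules ourselves, about 3% with each sample. If the replacement gas is N2O-free, that could rival the biological signal. However, we are correcting for it, and the blanks will reveal any residual error. We just need to match their sampling schedules to each group, since the same six withdrawals give different apparent slopes over 210 and 420 minutes.

So we expect a negative corrected slope for the rehydrated moss and a slope near zero, like the blanks, for the dry moss. The wet decline from roughly 330 ppb may be modest, and should be approximately linear unless much of the N2O is consumed. Compared per minute, the difference represents net uptake by the active moss and its associated microbes.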